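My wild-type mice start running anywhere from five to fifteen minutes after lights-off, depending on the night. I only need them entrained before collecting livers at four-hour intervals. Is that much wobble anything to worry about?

No, that's normal. Onsets that stay within a ten-minute window just after lights-off are what you'd expect from well-entrained mice. If they've had about two weeks on this schedule with no steady drift, go ahead.

For the collection:

1. Time everything from lights-on (ZT0), without adjusting for individual running onsets.
2. Collect dark-phase animals under dim red light, and keep the remaining cages undisturbed.
3. Keep food access constant and avoid cage changes for the last couple of days, since feeding time strongly sets the liver clock.
4. Take the same lobe each time and snap-freeze it immediately.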